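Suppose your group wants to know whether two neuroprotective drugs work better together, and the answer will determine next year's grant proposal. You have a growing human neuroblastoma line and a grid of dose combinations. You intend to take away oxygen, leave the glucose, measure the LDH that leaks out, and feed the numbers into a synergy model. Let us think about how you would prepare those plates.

Many of you would leave out serum, since it binds drugs and contains LDH. But ask why these cells die. Serum keeps them making protein, and that is expensive. Take it away and they can apparently live within the ATP budget that glycolysis provides. Most of your injury may disappear, leaving your synergy model to fit noise.

So keep them in full growth medium, and deliver the drugs in fresh, deoxygenated medium with 10% serum just as hypoxia begins. Subtract a cell-free blank from both the sample and its matching detergent-lysed maximum, then divide the first by the second.

What else would ease that budget? Anything that slows translation would. Cycloheximide at 5 µg/mL is therefore your positive control, and you should measure protein synthesis with each drug and the pair before claiming a new mechanism.

Now, we know this serum effect from only one line, and labs using other cells get different answers. In some non-neuronal tumour lines, less serum means more hypoxic death. Before running your grid, try your cells with and without serum, with and without oxygen, at 24, 48 and 72 hours. Pick conditions that cause definite but incomplete damage.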